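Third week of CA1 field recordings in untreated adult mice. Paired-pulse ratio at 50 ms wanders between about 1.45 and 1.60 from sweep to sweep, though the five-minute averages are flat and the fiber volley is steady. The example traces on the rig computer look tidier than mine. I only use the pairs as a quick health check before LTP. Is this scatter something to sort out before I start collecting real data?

No, that scatter is normal, and you can start collecting. A ratio of 1.45 to 1.60 at 50 ms is healthy facilitation for adult CA1, and your range is only about 5% either side of the middle. Each response carries a little biological and measurement noise, and dividing one by the other combines the two. Flat averages and a steady fiber volley are what matter. The examples on the rig computer are probably averages, and may well have been saved because they looked good.

For the health check, set the stimulus to give 30 to 50% of the maximum field EPSP slope, low enough that the second response has no population spike. Collect six to ten pairs, one every 20 to 30 seconds, and divide the mean second slope by the mean first slope, since averaging individual ratios biases the result slightly upward. Measure the same early, linear part of each response, clear of the fiber volley. An average of those sweeps will probably look much like the examples.

Then switch to single pulses and record at least 20 minutes of baseline before inducing LTP. The stability of that baseline tells you more about whether the experiment will be usable than the exact ratio does. A slice deserves a second look if its averaged ratio moves steadily in one direction, the EPSP shrinks while the volley holds, or multiple population spikes appear, and you describe none of those.

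Before the first real experiment, write down your acceptance criteria so that you never have to judge a slice after seeing its LTP. Reasonable ones are baseline drift within about 5% over 20 minutes, an EPSP at least two to three times the amplitude of the fiber volley, and clear facilitation, roughly 1.3 to 1.8. Log the bath temperature and stimulus strength too, because both affect the ratio and can explain small differences between days.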